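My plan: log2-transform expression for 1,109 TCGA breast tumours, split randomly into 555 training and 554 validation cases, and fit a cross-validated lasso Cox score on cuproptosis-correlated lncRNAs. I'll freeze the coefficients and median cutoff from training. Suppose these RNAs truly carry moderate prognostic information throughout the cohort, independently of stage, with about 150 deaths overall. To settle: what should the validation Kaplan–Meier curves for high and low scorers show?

Because you freeze both the coefficients and the cutoff, validation outcomes play no part in deciding who scores high. Noise fitted during training can weaken the score, but it cannot systematically create separation in the other half. Real prognostic information shared across the cohort should carry over.

One possible worry is that a single split leaves the halves clinically different. With about 555 cases each, the standard error of the difference in a proportion, such as advanced stage or receptor positivity, is at most about three percentage points. Erasing or reversing the signal would take a much larger imbalance, together with an effect that differed greatly between subgroups. You have supposed that the information holds throughout the cohort and independently of stage, so this should only nudge the result.

The number of deaths matters more, though mainly for precision. About 75 training deaths will let the lasso capture only part of the signal. About 75 validation deaths give a standard error of roughly 0.23 on the log hazard ratio between similarly sized groups, so the 95% interval will extend by a factor of about 1.6 either way. If the fitted score has a true hazard ratio of 1.5, you have roughly 40% power, rising to about 85% at a ratio of 2. In either case, the curves are very likely to fall in the right order.

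You should therefore see high scorers surviving less well than low scorers, with a modest gap that is probably smaller than in training. The groups will be approximately, though not exactly, equal in size, and the late tails will be noisy as the numbers at risk dwindle. The log-rank test may miss significance without contradicting a real effect. Your plan is sound as it stands, and the validation hazard ratio with its interval is a fair estimate of this score's performance in the population sampled.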